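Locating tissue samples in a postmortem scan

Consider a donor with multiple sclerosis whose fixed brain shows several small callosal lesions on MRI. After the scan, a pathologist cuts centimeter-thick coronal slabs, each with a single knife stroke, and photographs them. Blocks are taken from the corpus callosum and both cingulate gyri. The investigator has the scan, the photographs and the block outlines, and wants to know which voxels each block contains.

A flat cut need not be one smooth surface in the scan. The interhemispheric fissure widens or narrows, and the hemispheres probably slip lengthwise, leaving each side at its own depth. A single fit compromises just where these blocks lie.

Build a 3D mask for each hemisphere and register the photograph to each separately. Match local self-similarity, using the summed distance between modality independent neighborhood descriptors. Proceed through a rigid search, a 3D affine fit, and in-plane warping with about 32 control points and Gaussian radial basis functions. Finally, free all three displacement components at once. This step matters greatly, since stretching within the plane cannot retrieve anatomy from another level. Permit about 7 mm of depth displacement, because a 3 mm limit can stop short.

Join the results as T = wT_left + (1 − w)T_right. A sensible, untested choice tapers w from one to zero across the midline, wide enough to prevent folding.

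Inspect gray-white overlays on both sides and at the callosum. The benefit of blending rests on visual judgment, so measure error with landmarks withheld from fitting.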